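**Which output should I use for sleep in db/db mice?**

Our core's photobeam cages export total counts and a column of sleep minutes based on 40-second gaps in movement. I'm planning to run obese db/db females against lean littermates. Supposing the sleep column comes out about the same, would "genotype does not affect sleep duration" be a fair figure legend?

**Best answer:** No. In male mice with diet-induced obesity, scoring gaps in beam breaks fails to pick up the extra hour or two of daily sleep established by EEG, despite clearly reduced movement. That finding has not been established for females or genetic obesity, so regard your sleep column as unvalidated. Similar values would not demonstrate similar sleep.

Plot the total counts under "locomotor activity." For the sleep figure, record EEG/EMG, which separates quiet wakefulness from sleep, in the db/db females and their identically housed lean littermates.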